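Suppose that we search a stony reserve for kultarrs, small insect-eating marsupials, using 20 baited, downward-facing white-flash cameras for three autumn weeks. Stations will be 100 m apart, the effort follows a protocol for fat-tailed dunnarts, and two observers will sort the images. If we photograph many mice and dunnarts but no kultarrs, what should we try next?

Before moving to another reserve, notice that the effort was set for one subject and spent on another. A borrowed rule carries its original subject's rates, and promises too much wherever the true rate is lower. Gene delivery doses calibrated on ordinary cells, for example, can reach very few cells that carry only the vector's poorer receptor.

Here the protocol assumes that kultarrs visit cameras as readily as fat-tailed dunnarts do. If they visit less, an occupied reserve could be written off.

Photographs of other mammals cannot validate a blank. Such cameras can record small mammals readily yet detect resident Julia Creek dunnarts about a tenth as often per night as box traps. Findings elsewhere are mixed, and for kultarrs this is only a suspicion. Test it next by alternating cameras and live traps where kultarrs are known to live, removing camera bait during trapping. For each method, divide independent detections by working trap-nights to obtain p. Then calculate 1 − (1 − p)^420 for the cameras. If that chance is low, call the survey inconclusive and repeat it with the better method.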